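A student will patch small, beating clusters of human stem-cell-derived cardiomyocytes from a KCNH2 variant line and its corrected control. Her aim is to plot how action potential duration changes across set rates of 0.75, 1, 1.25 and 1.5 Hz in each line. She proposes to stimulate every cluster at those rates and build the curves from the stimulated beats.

Pace at each set rate until duration settles, then average at least ten consecutive beats.

**When can paced recordings mislead?** They can mislead when used alone to declare lines alike, because immature clusters of certain genotypes show a duration difference spontaneously that goes undetected under pacing.

**Does that change her design?** No. She wants duration at specified rates, which spontaneous beating cannot impose.

**What should she report?** She should present the paced curves as planned, giving the fraction captured at each rate, since slower-repolarising clusters can drop out as pacing quickens.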